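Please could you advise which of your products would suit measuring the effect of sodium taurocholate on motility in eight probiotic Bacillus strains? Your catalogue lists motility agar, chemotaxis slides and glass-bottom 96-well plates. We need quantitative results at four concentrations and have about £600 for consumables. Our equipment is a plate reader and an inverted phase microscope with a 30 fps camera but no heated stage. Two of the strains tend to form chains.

I'd choose the glass-bottom plates and track cells in broth. Bile salts can soften motility agar, widening halos without any change in swimming, though pure taurocholate may differ.

1. Cover eight strains, four concentrations and a zero control on three days. Check current prices, including taurocholate, against your £600.

2. Grow and film cells in each concentration, recording at 30 fps at a steady room temperature. Measure speed and motile fraction, scoring chains separately.

3. Run growth curves in ordinary 96-well plates in your reader, so that growth inhibition isn't mistaken for reduced motility.

If money remains, motility agar copes better with chains (about 120 dishes and 3 litres for everything). Start at 0.3%, compare how far identical small beads sink at each dose, and add agar if needed to match the control. Dry plates equally to limit swarming, stab centrally and measure hourly at 30 °C.

You would only need chemotaxis slides to test attraction or repulsion.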